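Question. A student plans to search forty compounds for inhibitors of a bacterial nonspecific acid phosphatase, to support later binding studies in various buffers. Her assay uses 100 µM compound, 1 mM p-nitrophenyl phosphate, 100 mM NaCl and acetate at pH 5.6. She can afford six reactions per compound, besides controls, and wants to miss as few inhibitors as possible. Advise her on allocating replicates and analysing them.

Model answer. As planned, every repeat would sample the same condition. Replication reduces random error, but it cannot expose an effect that appears only under a different condition, and so it can lend confidence to a misleading negative.

Six reactions at pH 5.6 would describe behaviour in acid precisely, while leaving her liable to discard compounds useful in her later buffers. An acid phosphatase can be stimulated by a ligand at its acidic optimum and inhibited by that ligand at pH 8. The reason is unknown, as is how commonly this happens.

She should therefore run three reactions at pH 5.6 and three in a phosphate-free buffer at pH 8, lengthening the latter as needed within the linear range. All should be stopped in NaOH, because nitrophenol colour varies with pH. After subtracting enzyme-free blanks, she should divide each rate by the vehicle rate at the same pH. The two sets must never be averaged, since stimulation in one could cancel inhibition in the other. A compound is kept if it reproducibly inhibits beyond control scatter in either set, and is then confirmed at that pH.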